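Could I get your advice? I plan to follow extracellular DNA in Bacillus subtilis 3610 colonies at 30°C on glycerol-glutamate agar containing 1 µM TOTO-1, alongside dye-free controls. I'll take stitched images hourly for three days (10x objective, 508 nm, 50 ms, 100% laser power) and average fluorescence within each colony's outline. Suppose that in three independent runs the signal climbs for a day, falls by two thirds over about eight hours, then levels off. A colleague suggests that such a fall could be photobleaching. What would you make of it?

Bleaching is worth putting numbers on. Each field gets 3.6 seconds of light over three days, and only 0.4 seconds during the fall. Losing two thirds in eight exposures requires about 13% loss per exposure. Full laser power doesn't tell us the irradiance, but that would be severe for 50 ms through a 10x objective. The same dose also arrives during the rise and the plateau, so strong bleaching would have to be masked by fresh staining that then dropped abruptly. You would also expect a dark grid where tiles overlap and get extra exposures.

TOTO-1 reports accessible nucleic acid, including that in dead cells, so could the signal fall while the DNA stayed put? Your average would drop if the colony added dim territory, but the area would need to triple in eight hours, a roughly 70% increase in diameter. That is a lot for a day-old colony, and your images can settle it, since dilution would preserve the integrated fluorescence. Thickening or limited dye supply could also dim the signal, but these should tend to give a drift or plateau rather than a sharp, bounded drop. Your dye-free colonies will show whether autofluorescence contributes.

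I would read the fall as most likely a real, developmentally timed loss of stainable extracellular DNA, with bleaching a minor contributor. Check that it also appears in fixed interior regions and in the integrated signal. To answer your colleague directly, image sister colonies for the first time after the fall, which I expect will find them just as dim. Nuclease degradation is a plausible cause, though establishing that would take something like a nuclease mutant in which the signal persists.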